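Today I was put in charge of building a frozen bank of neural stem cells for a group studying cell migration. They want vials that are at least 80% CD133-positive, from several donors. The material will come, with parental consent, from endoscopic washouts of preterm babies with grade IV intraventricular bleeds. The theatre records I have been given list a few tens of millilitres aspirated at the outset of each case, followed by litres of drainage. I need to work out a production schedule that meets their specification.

My instinct is to harvest every bag, since a bank needs numbers. But the specification is about purity, and that depends heavily on which fluid I plate. Undiluted cerebrospinal fluid should give me around 60% CD133-positive cells at passage 3, and drainage less than half that. I cannot rely on the medium to make up the difference, and pooling would probably leave more unwanted cells to sort away. I will bank from the first draw only.

That means speaking to the surgeon beforehand. I need a 50 mL syringe on the outflow channel, minimal suction, and collection finished before any Ringer's goes in. It must arrive capped and labelled as the first draw. Transport conditions are unsettled, so I will fetch it myself and start immediately.

I will spin it for 10 minutes at 370 × g and leave the red cells in. The pellet goes into DMEM/F12 with N2, B27, nonessential amino acids and antibiotics, plus heparin at 2 µg/mL, EGF and FGF2 at 20 ng/mL each, and LIF at 10 ng/mL. I will use poly-L-ornithine/laminin plates and try a few initial densities, as there is no accepted one. At the medium change, 24–48 hours later, I should see little aggregates amid the blood. Later passages get 12,000 cells/cm², and I will schedule around a four-day doubling time.

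At passage 3, I will measure CD133 and look for widespread SOX2, nestin and NKX2.1, scant PAX6 and no CD45. Some CD34 alone will not worry me. Waiting until passage 7 is unlikely to raise purity, so I must budget for magnetic CD133 sorting after expansion, then recheck against the 80% target before freezing.

The basis for all this is small and does not settle total yield. For the early donors, I will grow drainage in its own flasks and compare CD133 at equal passage before promising any vial counts.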